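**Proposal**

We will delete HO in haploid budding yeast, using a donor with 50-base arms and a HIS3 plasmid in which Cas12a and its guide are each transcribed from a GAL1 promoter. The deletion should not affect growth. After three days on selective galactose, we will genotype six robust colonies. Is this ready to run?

**Review**

The plan rewards fast growth in cells carrying a costly construct with a repeat. Repeats allow rearrangements, and any that relieve the cost gain ground. Yeast surviving on overlapping halves of an essential gene can regain the intact protein overnight without selection, probably in this way.

Here, recombination between promoters probably removes editing machinery but preserves HIS3. "Robust" therefore selects for failure, and you would underrate your guide.

Please revise the picking. Two-GAL1 plasmids tend to give large, poorly edited colonies even for neutral deletions, a rule that doesn't extend to single-GAL1 plasmids. Plate sparsely, wait four to five days at 30°C, and take eight to twelve small colonies. Screen with primers outside the donor arms, and sequence clean positives.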